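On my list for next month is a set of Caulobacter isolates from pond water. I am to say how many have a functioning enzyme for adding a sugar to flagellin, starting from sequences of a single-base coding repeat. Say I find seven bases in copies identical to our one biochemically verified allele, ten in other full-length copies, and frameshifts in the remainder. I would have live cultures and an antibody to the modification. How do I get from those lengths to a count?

I can count seven as ON and frameshifts as OFF, but ten needs evidence. Meningococcal PptA, which modifies pilin, loses detectable activity when its repeat goes from eight to eleven bases while staying in frame. My enzyme need not follow suit, but if it does, counting intact genes overshoots.

I will blot denatured protein from a few independent ten-base isolates, with active and frameshifted controls, flagellin confirmed and repeats resequenced. Given sound controls, consistently modified means ON and consistently unmodified means those isolates are OFF. Until I get consistent results, I will list ten as unresolved.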